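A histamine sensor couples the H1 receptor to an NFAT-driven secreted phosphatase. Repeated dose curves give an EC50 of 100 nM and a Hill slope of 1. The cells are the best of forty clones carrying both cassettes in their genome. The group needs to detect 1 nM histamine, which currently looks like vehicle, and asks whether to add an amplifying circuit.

Go ahead and try amplification. A well's signal sums its cells' outputs: Y(c) = Σ f(c, Rᵢ), where c is concentration and Rᵢ is each cell's receptor level. The fitted EC50 therefore depends on how receptor levels are distributed. Transient delivery scatters those levels and can hide sensitivity, which would justify integrating the receptor and remeasuring first.

These clonal cells already share integrated cassettes, so their curve stands. At 1 nM, the response fraction is 1/(1 + 100/1), about 1%. Add the circuit and test whether that concentration clears vehicle noise.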